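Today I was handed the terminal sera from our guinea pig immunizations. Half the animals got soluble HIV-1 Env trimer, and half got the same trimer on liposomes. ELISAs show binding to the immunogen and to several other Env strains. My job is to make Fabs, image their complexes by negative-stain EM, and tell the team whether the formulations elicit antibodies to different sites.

My first thought was to thaw only the immunogen, since the elicited Env antibodies should all recognize it. But binding does not guarantee a visible class. If minor gp41 responses went unseen in one group, I would report a formulation effect that might not exist.

So I need a second trimer for every animal. I'll choose a stable, native-like relative from the ELISA panel that conserves the fusion peptide and gp41 glycan sites. Around 85% similarity is reasonable, though nobody knows the optimum.

I'll split each Fab preparation and set up separate overnight complexes, each with 15 µg trimer and 0.5 mg Fab, followed by size exclusion. I'll collect similar particle counts and note any disassembly. The immunogen stays in because the relative could lose strain-specific gp120 responses.

Anything seen on either probe counts toward that animal's minimum repertoire. Only then will I compare formulations, by probe and combined.

Evidence on how often this matters is thin. I'll repeat matched complexes to check sampling variation and test decisive negatives by competition ELISA.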